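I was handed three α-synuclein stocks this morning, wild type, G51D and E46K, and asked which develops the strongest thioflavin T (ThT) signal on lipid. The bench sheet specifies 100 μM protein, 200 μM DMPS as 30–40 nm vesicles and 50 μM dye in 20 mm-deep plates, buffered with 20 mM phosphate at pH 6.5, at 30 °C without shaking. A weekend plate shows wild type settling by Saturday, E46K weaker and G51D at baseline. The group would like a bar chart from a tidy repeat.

A quick repeat would put wild type first and call G51D inactive, and both conclusions could be wrong. G51D can lie flat for about 200 h, while E46K can climb in three stages, the last beyond 300 h. Both may finish 50 or more times brighter than wild type. Even a fortnight would shortchange them.

1. The booking matters most. I will program 600 h at 20-minute intervals and collect at least 400 h for all three, in a foil-sealed nonbinding plate with 0.01% sodium azide.

2. I will fix the gain so that wild type levels off below 1% of full scale. A saturated detector would give me a convincing false plateau.

3. I need a starting circular dichroism spectrum, plus spare wells for spectra and electron microscopy at 200, 400 and 600 h. That includes wild type, whose fibrils can thicken and gain β-sheet at constant fluorescence.

4. After 400 h, I will consider stopping only if every variant has risen and leveled. My working rule, which is unvalidated, is that each well's 12 h medians over the last 100 h must span under 5% of its total rise. Any new rise resets that clock. At 600 h, I will either continue or label unresolved wells as still rising or not detected.

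5. I will report every transition's midpoint and height, with rankings at shared times such as 100, 200 and 400 h. Viewing single wells on a logarithmic axis will keep the early steps visible.

6. Before believing or discarding a late rise, I will look for it in independent preparations and check for fibrils and a stronger β-sheet signal near 218 nm.

Separating E46K from G51D will take replication. If the group wants yield, I must measure the remaining soluble protein. These timings come from one laboratory, so I will watch my own traces and avoid claiming that 600 h proves completion.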